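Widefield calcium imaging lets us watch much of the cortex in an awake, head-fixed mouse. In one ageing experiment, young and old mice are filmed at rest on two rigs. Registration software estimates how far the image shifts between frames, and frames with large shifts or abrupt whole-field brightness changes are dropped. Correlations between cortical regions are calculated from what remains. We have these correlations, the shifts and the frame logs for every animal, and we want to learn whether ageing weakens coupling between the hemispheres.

Begin with how each mouse's numbers arise. Of T recorded frames, K survive. Writing d for the shift in a frame, the usual quality measure is

m = (sum of d over surviving frames)/K.

Every term lies below the rejection threshold, however often the mouse struggled. Frames dropped for brightness changes leave no record in m either. Thus m says little about K.

Connectivity does depend on K. The sampling variance of a Fisher-transformed correlation is roughly 1/(K − 3) for independent frames, and larger for slow calcium signals. Keeping half the frames roughly doubles it. Residual artefact around rejected stretches can also shift correlations systematically. If old mice lose more frames, that bias could resemble ageing even when connectivity is unrelated to m. Data loss therefore needs its own test.

1. For each mouse, calculate m, the number dropped (T − K) and the proportion retained (K/T). The last two give equivalent tests if T is constant.

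2. Within each rig, correlate each measure with every connection across mice. Pooling could introduce rig differences.

3. Repeatedly permute each measure among those mice and recalculate the correlations to obtain its null distribution.

4. Scale the observed and null histograms to sum to one, using identical bins. Calculate overlap = Σ min(observed, null), aiming for over 95% on all three measures.

5. If any fails, reconsider denoising and inspect the recordings. Exclude corrupted or unregistrable movies and extreme outliers, meaning K/T below Q1 − 3 × IQR or m above Q3 + 3 × IQR, using your sample's quartiles and interquartile range.

6. Retest everything. If a failure persists, consider removing the lowest-retention mice singly until all pass. If that takes many animals, change the denoising.

7. Fix these choices before comparing ages, and report overlaps before and after exclusions.

The cutoff is borrowed from fMRI, where support is limited, so see what overlaps shuffled data give at your sample size. Passing does not clear every connection.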